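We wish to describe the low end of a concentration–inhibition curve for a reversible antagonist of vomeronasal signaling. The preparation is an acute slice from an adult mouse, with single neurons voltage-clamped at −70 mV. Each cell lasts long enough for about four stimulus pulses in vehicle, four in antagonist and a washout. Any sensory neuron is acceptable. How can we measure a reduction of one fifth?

Start with a control peak I. Blocking a fraction b removes a current bI, so we estimate b = 1 − I(drug)/I(control).

Each peak carries recording noise σ and biological fluctuation with relative size c. If these are independent, the coefficient of variation is CV = √(c² + (σ/I)²). Averaging n pulses per condition and taking the ratio gives, for small block, a standard error near CV × √(2/n). Resolving 20% requires this to be below about 0.07, so four pulses require a CV below about 0.10.

The stimulus sets I. The customary 1:100 urine gives roughly 3 pA, so even 0.5 pA of noise exceeds that allowance. With 10 nM 17β-estradiol 3,17-disulfate (E1050), responsive neurons can give around 500 pA. The noise term becomes negligible, and the block amounts to about 100 pA.

Therefore, screen apical neurons with 5 s E1050 pulses, accepting that most will not respond. Repeat pulses in vehicle to measure CV and rundown, then apply antagonist and wash out. Check the amplitude in your own animals first, since it rests on few recordings.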